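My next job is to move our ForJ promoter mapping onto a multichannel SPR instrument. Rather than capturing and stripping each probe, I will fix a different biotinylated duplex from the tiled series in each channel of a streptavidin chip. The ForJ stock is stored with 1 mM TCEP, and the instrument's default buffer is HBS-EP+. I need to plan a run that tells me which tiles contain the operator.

The layout is new, but I am still measuring ForJ on tiled DNA by SPR, so the state of the protein comes first. Oxidized ForJ gives very strong signals on all the tiles, and its specific sites show only with reductant. The default buffer has none. If I accepted it, I could fill every channel with impressive curves and learn nothing about the operator. I also won't trust the TCEP in the stock to do the job after dilution.

Here is my order of work.

1. I'll make up HBS-EP+ with fresh 1 mM DTT on the day, enough to prime and run the instrument and to prepare every protein dilution. This is the step that decides whether I get a map.

2. I'll immobilize the duplexes, note how much DNA each channel holds, and leave DNA-free reference surfaces.

3. I'll inject 10, 100 and 1,000 nM ForJ at 50 µL/min, with a 60-second binding phase and a 60-second dissociation phase. Specific binding can be as weak as a few hundred nanomolar in KD, so the top concentration stays. Since the DNA remains on the chip, I'll get back to baseline before each new injection.

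4. I'll read each reference-subtracted curve near the end of the injection. For one dimer per duplex, Rmax = immobilized DNA response × (dimer mass/probe mass) × 0.78, and %Rmax = 100 × response/Rmax. That lets me compare channels with unequal loading.

5. If every channel responds, I'll run the same batch with and without freshly added DTT before saying anything about specificity. If they all bind even with DTT, I'll try dilution, salt or competitor and look for aggregation. If the reduced run is blank, I'll try more protein first.

6. With discrete positives from the DTT run in hand, I'll line up those tiles and report the stretch they have in common as the operator site.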